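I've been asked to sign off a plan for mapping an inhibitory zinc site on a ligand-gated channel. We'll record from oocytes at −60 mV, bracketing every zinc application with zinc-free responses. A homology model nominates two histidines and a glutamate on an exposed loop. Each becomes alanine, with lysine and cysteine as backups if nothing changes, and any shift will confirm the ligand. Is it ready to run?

My first thought is current rundown, but the bracketing responses will let me correct for that.

The backups bother me more. They come into play only when deleting a side chain fails, and they ask a different question: can something else put here affect the protein? It often can, through long-range charge effects or a newly made contact. So the prediction gets extra chances to pass without having to be true.

The glutamate is where I'd be caught, since a modelled loop could easily have put it in the wrong place. A silent alanine followed by a small cysteine shift would go down as confirmation, and we'd stop looking for the real ligand. D206 in the dopamine transporter is probably such a case. Labs have mixed results even there, so for this channel I have only a suspicion to test.

I'll rewrite the acceptance rule before we start. An unchanged alanine mutant will mean that the side chain is dispensable for inhibition and the contact uncertain, allowing that a site can survive losing one ligand. I'll then find other nearby candidates in models of each conformation and mutate those, interpreting only channels with adequate surface expression and currents. Titrations will span submicromolar to millimolar zinc, alongside wild type and, once we identify one, an essential-ligand mutant. I'll also look for a zinc-bound structure in which to measure the distances. If all we have is a modest lysine or cysteine effect, the glutamate stays unassigned.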